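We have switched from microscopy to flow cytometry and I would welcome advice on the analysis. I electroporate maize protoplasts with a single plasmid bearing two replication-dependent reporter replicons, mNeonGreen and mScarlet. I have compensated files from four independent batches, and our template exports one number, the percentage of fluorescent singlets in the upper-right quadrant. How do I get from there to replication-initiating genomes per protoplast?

Change the template to export all three fluorescent quadrants: green alone (G), red alone (R) and both (B). The upper-right percentage cannot distinguish few founders from unevenly shared founders. Even on one plasmid, a replicon may initiate much less often than its neighbour, leaving an equal-share calculation as much as twofold low.

For each batch, assuming independent Poisson initiation, calculate λ = ln(1 + B/R) + ln(1 + B/G). The first term divided by λ is green's share, which you should also report. Collect plenty of events in the sparser single-colour quadrant, since it limits precision.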